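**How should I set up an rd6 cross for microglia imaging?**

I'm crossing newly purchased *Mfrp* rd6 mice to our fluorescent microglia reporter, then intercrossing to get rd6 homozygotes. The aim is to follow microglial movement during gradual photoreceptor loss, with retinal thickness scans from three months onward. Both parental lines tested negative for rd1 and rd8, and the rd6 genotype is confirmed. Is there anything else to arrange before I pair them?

**Best answer**

Genotype every founder from both lines for *Pde6b* rd10, and move your first optical coherence tomography (OCT) scans forward to four and six weeks.

A bought rd6 line can contain rd10, and your negative rd1 result says nothing about it. That assay looks at exon 7, whereas rd10 is in exon 13. Your intercross is exactly where it would surface: carriers have no detachment, but two of them give about 25% homozygotes. On an rd6 background, those pups lose the outer nuclear layer by six weeks. At three months you would be filming microglia in a retina whose photoreceptors had largely gone, and attributing their behavior to slow disease.

Here is the order I would follow.

1. Run one extra PCR for exon 13 and Sanger sequence it. Inspect c.1678C>T on the coding strand. A lone C is wild-type, C overlapping T means a carrier, and a lone T means a homozygote.
2. Start with animals clear of rd10, rd1 and rd8. Swap out any carrier, or mate it to a noncarrier and keep clean progeny. After the intercross, maintain the line with clean rd6 homozygotes bearing your reporter.
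3. Freeze founder DNA, and put every future arrival through the same tests.
4. Scan the first rd6 homozygous litters at both early ages. They should still have an outer nuclear layer. If some show detachment or drastic thinning, suspect another mutation, possibly one your panel omits. Stay alert in later generations too.
5. If that remains unexplained, resist guessing a gene from the images. Get roughly 30-fold genomes from affected and unaffected relatives. With mixed offspring from an affected-by-unaffected mating, try both recessive (homozygous affected, heterozygous unaffected) and dominant (heterozygous affected, wild-type unaffected) filters. Check coding hits first and verify them in other mice.

The evidence is just one colony and doesn't prove the supplier was responsible. Your mice may well be clean, and one amplicon each will tell you.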